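When does a second test add almost nothing? On a protein blot, antibodies from different suppliers can light up the same wrong band, probably because they recognise overlapping regions and share a cross-reaction. Buying another such antibody leaves the mistake intact.

In mouse sections, antibodies against a repeat protein and its tag can both show nothing, although denatured extracts contain it. Possibly its shape conceals it from both. Whether the answer is yes or no, a single weakness could fool both tests in each pair.

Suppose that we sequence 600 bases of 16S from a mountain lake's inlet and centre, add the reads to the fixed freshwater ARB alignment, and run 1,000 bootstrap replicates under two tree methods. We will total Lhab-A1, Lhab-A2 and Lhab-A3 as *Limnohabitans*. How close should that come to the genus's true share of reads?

These confirmations all reuse one set of columns, and reusing evidence preserves its faults. The tree methods correspond to the antibodies, and the alignment to the target that both depend on. Expect agreement to overstate certainty.

The direction comes from knowledge of this group. Lhab-A2 appears to contain *Polaromonas* relatives as well as *Limnohabitans*, and both can inhabit mountain lakes. The total may therefore be too high, by an unknown amount. Before reporting it:

1. Export references spanning each tribe, and add near-full-length cultured representatives of all neighbouring genera, including *Polaromonas*, *Rhodoferax* and *Curvibacter*.
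2. Strip the gaps and realign references and reads together in MAFFT.
3. Compare trees from both alignments, at full length and trimmed to our region.
4. Count as *Limnohabitans* only reads that stay with it across lengths after realignment.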